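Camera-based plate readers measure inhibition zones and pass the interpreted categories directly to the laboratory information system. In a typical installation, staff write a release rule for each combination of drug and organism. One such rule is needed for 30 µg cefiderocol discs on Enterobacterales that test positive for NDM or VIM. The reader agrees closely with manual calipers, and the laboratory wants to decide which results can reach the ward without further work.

Most people would hold zones in the area of technical uncertainty (ATU) and release everything else. That rule sends out false resistance, because these organisms often give zones below the ATU despite being susceptible in broth. A camera measures the misleading zone faithfully. The likely causes lie in the disc, the agar's available iron and minimum inhibitory concentrations (MICs) close to the breakpoint.

The rule should release only susceptible zones outside the ATU. Every other result stays pending and triggers microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, with 5 × 10⁵ CFU/mL incubated in air at 35 ± 1°C for 18 ± 2 hours. The first well with only faint haze or a button under 1 mm gives the MIC, which is susceptible at ≤2 mg/L, subject to current breakpoints.

Few disc and agar combinations have been well assessed. Small zones should be released automatically only if local paired testing shows at least 90% categorical agreement and false resistance in no more than 3% of MIC-susceptible isolates.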